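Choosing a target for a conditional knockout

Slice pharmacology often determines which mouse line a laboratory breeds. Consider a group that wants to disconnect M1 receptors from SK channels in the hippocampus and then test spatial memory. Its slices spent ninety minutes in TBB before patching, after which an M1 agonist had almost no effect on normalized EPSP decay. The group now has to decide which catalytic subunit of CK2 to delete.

Every baseline here was recorded after TBB had acted. CK2 inhibitors can themselves prolong EPSPs, even with SK blocked, so a flat normalized response may conceal continuing SK inhibition. Before breeding anything, voltage-clamp cells from vehicle and TBB slices. Measure tails following 100 ms steps from −50 to +10 mV, subtract the current remaining in 100 nM apamin, and divide the agonist value by baseline. A ratio that TBB shifts toward 1 supports pursuing CK2. Laboratories disagree on these effects, so also compare your own groups' unnormalized decay constants.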